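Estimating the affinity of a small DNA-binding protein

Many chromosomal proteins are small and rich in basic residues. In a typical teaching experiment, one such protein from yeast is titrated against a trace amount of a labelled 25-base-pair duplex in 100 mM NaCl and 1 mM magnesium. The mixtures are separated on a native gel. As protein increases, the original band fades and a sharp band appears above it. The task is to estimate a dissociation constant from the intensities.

The conventional analysis is appropriate, with the upper band taken as complex and the lower as free DNA. A different reading is needed when a protein such as mature NCp7 binds long, dilute single-stranded circles in magnesium. There, collapse of a floppy coil can carry the complex ahead of free DNA. A duplex of 25 base pairs, however, is a short, stiff rod with no such coil to shrink, and the bound protein slows it by adding bulk and offsetting charge.

Subtract background from both bands, then calculate the fraction bound in each lane as f = upper / (upper + lower). For a single binding site, fit f = P / (Kd + P), where P is the free protein concentration. Total protein can stand in for P when the DNA concentration is well below Kd. Include concentrations on both sides of the midpoint, and confirm that longer incubation leaves the fractions unchanged. Report Kd as an apparent value, because some complex may dissociate during electrophoresis.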